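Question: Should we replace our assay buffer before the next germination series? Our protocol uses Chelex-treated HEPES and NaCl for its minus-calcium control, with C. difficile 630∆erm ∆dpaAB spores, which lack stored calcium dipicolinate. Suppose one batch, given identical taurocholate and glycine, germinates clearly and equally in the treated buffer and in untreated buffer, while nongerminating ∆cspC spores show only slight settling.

Keep the buffer you have. Depletion becomes a problem when it stops germination that would otherwise occur. EGTA does this in the 630∆erm background, inhibiting from 2–10 µM, although even store-free spores germinate in taurocholate and glycine without added calcium. Such a negative cannot demonstrate a co-germinant requirement. The warning sign would be germination only in untreated buffer. Your batch responds equally in both, so the resin treatment is not creating a negative. Describe the buffer as Chelex-treated with no added calcium, and proceed with the series.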